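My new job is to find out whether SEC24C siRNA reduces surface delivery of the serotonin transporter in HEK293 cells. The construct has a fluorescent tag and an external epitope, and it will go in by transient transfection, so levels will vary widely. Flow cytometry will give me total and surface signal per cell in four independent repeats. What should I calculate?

Most people would gate off the brightest events and average the rest. But that could remove the most affected cells, and even an untrimmed average could dilute them. In HeLa cells, SEC23A knockdown hinders VSVG transport more in high expressers than in modest ones. Whether my transporter behaves that way is open, so I need to look.

I'll keep every healthy, tag-positive cell, however bright and even if surface-negative, after making sure that staining and detection aren't saturated. Each cell's transport will be its surface signal over its total fluorescence, both background-corrected.

Before comparing siRNAs, I'll pick bins from the total fluorescence distribution and use them for every sample. Then I'll compare knockdown with control inside each bin across repeats, checking that expression matches. I'll collect more events if bright cells are scarce, and move the boundaries to see whether the answer holds.

A flat effect over a well-sampled range, with similar overall expression, lets me pool. Otherwise I'll report the bins separately and limit each claim to its range.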